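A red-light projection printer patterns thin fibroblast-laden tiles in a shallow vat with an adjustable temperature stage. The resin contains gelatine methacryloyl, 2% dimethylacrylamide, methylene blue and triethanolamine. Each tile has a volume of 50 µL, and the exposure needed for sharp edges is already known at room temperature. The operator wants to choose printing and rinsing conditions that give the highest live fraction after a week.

Standard practice minimises printing time and rinses warm, which overlooks how temperature changes the harm done per minute. As a qualitative model, write

injury ≈ ∫ k(T) × C(t) dt,

where C is free dimethylacrylamide and k is its harmfulness at temperature T.

1. A network forms at low conversion, so C can remain near its starting value when printing ends.
2. Heat diffuses much faster than monomer, so a warm rinse raises k while C is still large.
3. Since k is much smaller near 4 °C, the integral shrinks if warming waits until C has fallen.

Hence, expose at 4 °C, give each tile one or two ten-minute rinses in 3 mL of equally cold medium, renew the medium, and then incubate.

Cooling also slows curing and can set or stiffen the resin. Recalibrate exposure until blank tiles withstand an hour at 37 °C, hold the precooling interval fixed, and measure stiffness.

The temperature dependence rests on sparse fibroblast evidence, so verify it against room-temperature prints on days 0, 1 and 7.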